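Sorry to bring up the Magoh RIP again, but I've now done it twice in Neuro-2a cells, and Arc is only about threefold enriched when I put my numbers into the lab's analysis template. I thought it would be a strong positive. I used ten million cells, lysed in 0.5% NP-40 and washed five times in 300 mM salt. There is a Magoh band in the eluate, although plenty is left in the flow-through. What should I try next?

Check what the template divides by before repeating anything. If it's Gapdh or Actb, those spliced mRNAs also carry Magoh, so threefold could be a good result. Even intronless references can be weakly bound and shrink the ratio, though this varies with transcript and protocol, so check yours against IgG.

1. Recalculate your existing Cts as percent input. If Arc is well above Arc in the IgG IP, carry on. To gauge preference for spliced RNA, test leftover cDNA for an intronless transcript such as Jun, with a no-RT control.
2. If Arc's input Ct is above about 30, try 100 µg/ml cycloheximide for three hours, since translation removes its junction complexes and triggers its decay.
3. If other spliced mRNAs also recover poorly, try 150 mM washes, then an eIF4A3 antibody, as yours may favour Magoh outside the complex.

Magoh in the flow-through is normal, and your eluate band shows that you are capturing it.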